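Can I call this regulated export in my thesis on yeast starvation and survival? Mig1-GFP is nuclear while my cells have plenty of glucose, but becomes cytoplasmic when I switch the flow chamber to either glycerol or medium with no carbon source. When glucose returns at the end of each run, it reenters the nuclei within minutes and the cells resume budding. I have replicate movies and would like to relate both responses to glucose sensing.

Go ahead and plot the background-subtracted cytoplasmic share of the signal over time for each medium, alongside cells kept in glucose. Cytoplasmic signal becomes ambiguous under lethal treatments, where deteriorating nuclei may spill many proteins and each treatment needs a second nuclear protein for comparison. Your cells promptly take Mig1 back into their nuclei and then bud, so that explanation does not apply. You can report regulated, reversible export under both conditions, consistent with the established control of Mig1 by Snf1 when glucose is scarce.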